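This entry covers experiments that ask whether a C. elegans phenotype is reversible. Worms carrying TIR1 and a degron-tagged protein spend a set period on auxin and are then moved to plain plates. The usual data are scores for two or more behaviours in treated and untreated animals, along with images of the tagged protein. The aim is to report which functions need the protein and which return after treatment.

1. First map each behaviour's onset under continuous auxin, sampling from about 1 to 24 hours. Behaviour can outlast protein by many hours, and each behaviour has its own delay.
2. Use your intended life stage, staggering starts so that ages match at testing. The order of failure can reverse between larvae and adults.
3. Choose the shortest pulse that produces your defect, because longer pulses can weaken protein recovery.
4. Measure protein after washout, and count all time at low levels as depletion, which may last days. A behaviour whose onset falls after removal but within that period may fail while another recovers.
5. Score every behaviour against age-matched controls at removal and 24 and 48 hours later. Following only the initial defects misses later ones.
6. Compare untreated tagged worms with and without TIR1, because leaky degradation can shift the baseline.
7. Classify each behaviour as unaffected, recovering, persistently impaired or delayed in onset. A defect that remains while protein is low does not establish permanent damage, since that function may need more protein.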